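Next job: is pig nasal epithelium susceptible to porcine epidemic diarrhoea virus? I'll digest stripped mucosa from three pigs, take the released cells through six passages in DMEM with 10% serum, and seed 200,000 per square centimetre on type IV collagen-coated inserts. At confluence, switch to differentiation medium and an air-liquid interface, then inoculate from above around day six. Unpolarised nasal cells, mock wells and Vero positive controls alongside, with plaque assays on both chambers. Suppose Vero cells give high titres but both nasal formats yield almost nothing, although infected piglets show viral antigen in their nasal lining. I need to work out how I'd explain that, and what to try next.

Before interpreting the titres, I would ask what is growing on those inserts. Digested mucosa releases stromal fibroblasts along with epithelium, and your plan has no step to separate them. DMEM with 10% serum suits fibroblasts very well, whereas airway basal cells tend to stop dividing or become squamous within a few passages. As a rough illustration, a 5% fibroblast fraction with a threefold advantage per passage exceeds 95% after six. That makes near-complete replacement likely, and neither collagen IV nor an air-liquid interface will reverse it. Both nasal formats come from the same expanded population, so their agreement offers no reassurance.

Even with the right cells, six days at the interface is early, since mucociliary differentiation usually takes about three to four weeks. That could lower susceptibility, but it is secondary if the epithelium has already been lost. Protease conditions also deserve a check, because many isolates depend on trypsin in culture and residual serum inhibits it. This would explain the contrast if the Vero wells received serum-free medium with trypsin and the nasal wells did not.

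My leading explanation would be that you had tested mostly nasal fibroblasts. The negative result would therefore neither show that nasal epithelium resists infection nor contradict the piglet staining, and the Vero result would validate only the virus and assay. Stain early and sixth-passage cells for pan-cytokeratin and vimentin, and check the inserts for continuous ZO-1 and electrical resistance. I would expect cytokeratin-poor spindle cells with little barrier.

Then restart with epithelial cells released by brushing or gentle surface digestion, remove fibroblasts by differential adherence, and use airway epithelial medium at passage zero to two. Confirm a tight barrier and cilia before inoculating, and co-stain viral antigen with cytokeratin in both the cultures and the piglet sections.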